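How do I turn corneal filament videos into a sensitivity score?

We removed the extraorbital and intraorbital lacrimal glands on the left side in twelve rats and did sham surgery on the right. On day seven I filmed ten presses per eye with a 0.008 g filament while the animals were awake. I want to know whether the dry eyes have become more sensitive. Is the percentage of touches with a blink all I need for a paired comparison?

**Best answer**

First split the blinks by whether they start while the filament is pressing or just after it comes off. At day seven, a gland-excised eye can respond less than sham during pressure but blink so often on release that its total is higher. You could end up reporting hypersensitivity in an eye whose pressure response has dropped.

1. Use clips that show both the tip and the lids. Find the frame of contact and the frame where the tip leaves. A fixed window from contact will not substitute, since it catches release blinks on shorter presses. In future sessions, aim for a steady hold of about a second.
2. Call a closure that starts between those frames a pressure blink, even if it knocks the filament away.
3. Call a new closure within about half a second of removal a release blink. Both suggested timings are untested, so settle them on blinded pilot clips, keeping the release window too short to catch many spontaneous blinks.
4. Label each press as pressure only, release only, both or neither.
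5. With N valid presses, calculate sensitivity as 100 × (pressure only + both) / N. Use this for your main paired comparison.
6. Also report 100 × release only / N, and add the two for a combined score.

Check that the right eyes respond to roughly half the presses, so that a change could show in either direction. Count blinks in equally long untouched stretches too, because dry eyes blink more anyway.

If sensitivity falls while the combined score rises, write that pressure responses were reduced and release blinking increased. Compare with epithelial nerve density if you have tissue. Capsaicin responses and spontaneous blinking will not settle the matter, as both can rise while pressure responses fall.

The evidence for this reversal is slim, so let your own split scores show whether it occurs. The cause of release blinks is unknown, so avoid calling them pain or artifact.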